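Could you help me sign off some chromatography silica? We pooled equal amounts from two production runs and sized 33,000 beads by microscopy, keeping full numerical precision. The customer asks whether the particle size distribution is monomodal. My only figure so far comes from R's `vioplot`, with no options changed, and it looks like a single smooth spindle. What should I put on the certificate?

That spindle cannot support "monomodal" by itself. If your runs differ by around two and a half times the within-run standard deviation, the default smoothing may blend two real peaks, and counting 33,000 beads does not prevent it.

Pass the sizes to `diptest::dip.test`, then view them with `DataVisualizations::MDplot` and ggplot2's `geom_violin`. If p is small and both plots show the same valley, report multiple modes. If none shows a split, certify "no evidence of multimodality" and list the functions. Add the smallest offset those checks reliably detect in simulated blends of 33,000 beads.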